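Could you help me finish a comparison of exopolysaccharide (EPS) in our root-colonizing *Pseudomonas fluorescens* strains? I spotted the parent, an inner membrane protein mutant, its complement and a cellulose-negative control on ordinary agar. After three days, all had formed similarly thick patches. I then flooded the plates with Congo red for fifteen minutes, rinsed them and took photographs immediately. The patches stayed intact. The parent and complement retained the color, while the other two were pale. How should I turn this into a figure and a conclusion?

You can treat this as a straightforward difference in dye binding. Membrane mutants need extra care when Congo red is present during growth, since it can suppress them and produce thin, pale patches even when EPS is normal. Your patches were fully grown before you added the stain, and you photographed them minutes later. The dye had no opportunity to limit their growth, so measuring survival on Congo red agar would not help interpret these images.

I would finish the work this way.

1. Repeat the experiment with three independent cultures, placing all four strains on every plate.
2. Keep the incubation, dye concentration, staining time and rinsing constant.
3. Photograph each plate before and after staining under fixed lighting, so readers can see both growth and color.
4. Score the mutant against the parent and negative control on its own plate.

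If the pattern holds, report a complementable loss of Congo red binding consistent with reduced EPS. Keep the claim qualitative, and remember that this dye alone cannot identify which polymer has changed.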